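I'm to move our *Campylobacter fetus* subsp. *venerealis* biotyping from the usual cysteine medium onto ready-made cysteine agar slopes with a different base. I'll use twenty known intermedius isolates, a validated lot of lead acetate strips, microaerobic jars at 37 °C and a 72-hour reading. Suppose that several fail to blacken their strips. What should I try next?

Anyone would suspect dud strips first, but this lot is validated.

What strikes me more is that I'd be judging an accumulating product at an inherited time point. A low rate and a zero rate both give a blank if I look too soon. Leaves engineered to make the plastic PHB can appear inactive when harvested on a fluorescent reporter's schedule, probably because the polymer takes much longer to build up.

H₂S would be my polymer. I might reject usable slopes, or later call unknown slow producers biovar venerealis. On the usual medium, about a fifth of intermedius isolates are negative at 72 hours, and most of those are positive by five days. On these slopes, that's only a suspicion.

So I'll run both media side by side, sealed, with uninoculated controls and a known biovar venerealis strain, and read at 72 hours and five days. If delay is the explanation, more intermedius strips should darken while those controls stay white. I'll check persistent negatives by L-cysteine transporter PCR, looking for 714 bp in intermedius and 310 bp in venerealis. On neither medium will I assign biovar venerealis from a 72-hour negative.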